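Can a sample be empty because it was taken too late?

When the trafficking protein dynamin is blocked in a fly larva's gut, fat cannot be exported properly and droplets build up within hours. A day later they are much reduced, possibly because uptake fails too. A late dissection misses the retention altogether.

When a little manganese is injected into mouse cortex, MRI shows distant brainstem targets brightening within hours. They can fade by the following day, probably as the injection site empties and clearance wins. A single late scan understates those connections.

Both signals rise and fall before a seemingly reasonable endpoint. Keep this in mind when approving schedules such as the following.

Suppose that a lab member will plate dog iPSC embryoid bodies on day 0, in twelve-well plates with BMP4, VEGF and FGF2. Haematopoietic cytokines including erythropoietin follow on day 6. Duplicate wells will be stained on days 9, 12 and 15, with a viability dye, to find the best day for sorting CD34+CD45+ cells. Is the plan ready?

The series starts well after the process does, and several samples are no better than one if all follow the peak. Plating is the trigger here, and the double-positive cells are the short-lived signal, though the reason for their loss is unknown. All three stains could be negative in a successful differentiation.

In this protocol the population appears on days 6–7, around the cytokine switch, and can disappear by day 9, even as floating cells accumulate. Amend the plan as follows.

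1. Count from plating, and stain daily on days 5–9, since the window needs confirming for each line.
2. Test floating and adherent cells separately, and retain floating cells at the day 6 change as a precaution.
3. Calculate yield as viable cells per well times the double-positive fraction.
4. Sort on day 7, about a day after round cells appear, unless the pilot favours another day.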